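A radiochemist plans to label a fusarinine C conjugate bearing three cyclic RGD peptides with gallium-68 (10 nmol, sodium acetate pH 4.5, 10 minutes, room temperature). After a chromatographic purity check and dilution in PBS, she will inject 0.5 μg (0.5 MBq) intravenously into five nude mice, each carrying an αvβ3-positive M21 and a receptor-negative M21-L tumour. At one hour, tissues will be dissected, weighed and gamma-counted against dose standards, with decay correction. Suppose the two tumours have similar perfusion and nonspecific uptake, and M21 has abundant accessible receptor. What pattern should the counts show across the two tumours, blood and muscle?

The obvious expectation is that M21 will contain the most activity per gram of the four tissues, with M21-L well below it and blood and muscle low. The three cyclic RGD peptides bind αvβ3 with high avidity and hold the tracer in the positive tumour, while the unbound, hydrophilic conjugate clears quickly through the kidneys. The injected 0.5 μg is only about 0.2 nmol, which should not saturate an abundant receptor.

This reading would fail if much of the gallium left the chelator, or the conjugate broke down, within the hour. Released gallium binds transferrin, which would keep blood counts high and deliver activity to both tumours regardless of αvβ3, narrowing the difference between them. However, fusarinine C is a cyclic siderophore whose three hydroxamate groups fully coordinate gallium(III), as they do iron(III), in a very stable complex. Transfer to transferrin is slow compared with renal clearance, and cyclic RGD peptides resist proteases well. The purity check also covers unbound gallium present before injection. Too little tracer should be lost in one hour to alter the pattern.

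The expected result therefore holds. As rough estimates, M21 should reach a few percent of the injected dose per gram and exceed M21-L by severalfold. M21-L should retain some activity from nonspecific uptake and from mouse integrins on its blood vessels, while blood and muscle should lie at around 1% per gram or less, giving high M21-to-blood and M21-to-muscle ratios. Decay correction accounts for the 68-minute half-life. Because each mouse supplies both tumours from one circulation, and their perfusion and nonspecific uptake are similar, the paired excess in M21 can be read as αvβ3-mediated uptake.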